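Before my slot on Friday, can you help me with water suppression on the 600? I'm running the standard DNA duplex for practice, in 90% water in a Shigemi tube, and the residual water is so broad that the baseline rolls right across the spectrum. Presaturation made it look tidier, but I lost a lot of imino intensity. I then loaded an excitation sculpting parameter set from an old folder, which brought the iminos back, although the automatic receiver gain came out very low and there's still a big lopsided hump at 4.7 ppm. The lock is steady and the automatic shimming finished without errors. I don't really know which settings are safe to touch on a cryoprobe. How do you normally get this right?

My best bet is poor shimming, since automatic routines can finish happily on a bad solution in a Shigemi tube. Keep excitation sculpting, because presaturation wipes out iminos through exchange with water.

First check for a bubble under the plunger, and centre the liquid column, ideally 18 to 20 mm long, on the coil. Let the temperature settle for ten minutes, tune and match, then reshim (on a Bruker, use TopShim's Shigemi option). If DSS or a sharp buffer peak is also lopsided, the shims still need work.

Next, start from the facility's current zgesgp parameters, since the old powers may belong to another probe. Calibrate the proton 90° pulse with pulsecal and update the shaped pulses through getprosol with that value. Try 2 ms selective pulses, a 25 ppm width and a 1.5 to 2 s delay. In gs mode, move O1 a few hertz at a time to minimise the FID, then rerun the automatic gain, which should rise. If the hump persists, ask for help with a 3D shim.

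Offset, shims, scans and gain are safe to change. Leave power limits and gradient lengths and strengths at facility values, and check whether a power field is in watts or dB before typing. Save the working shims for next time.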